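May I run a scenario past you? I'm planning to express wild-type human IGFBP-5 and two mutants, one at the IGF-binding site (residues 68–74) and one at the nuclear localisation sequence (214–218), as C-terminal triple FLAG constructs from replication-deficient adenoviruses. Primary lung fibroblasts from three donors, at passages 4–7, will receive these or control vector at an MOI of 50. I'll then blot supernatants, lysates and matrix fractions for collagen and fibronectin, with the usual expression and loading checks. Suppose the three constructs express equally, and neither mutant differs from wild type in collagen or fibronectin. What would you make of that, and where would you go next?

Let's ask what could make all three constructs look alike. Triple FLAG is acidic and IGFBP-5 has a basic matrix-binding stretch, so the tag could alter binding. But it would have to nearly abolish activity to produce false equivalence, which is unlikely for a short terminal tag. Adenovirus can itself alter matrix output, but we have the control vector at the same MOI. Wild type exceeding that control answers both worries.

We should also consider that residues 214–218 lie within the heparin-binding region, so that mutant may shift from matrix into medium. Since we blot both fractions and the lysate, we can see redistribution, and it would hardly manufacture equal collagen and fibronectin throughout.

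Provided wild type raises matrix above control, we would conclude that neither intact IGF binding nor that localisation sequence is individually required under these overexpression conditions. If it doesn't, we have no induction to dissect. Next we would confirm the mutants' defects by IGF ligand blot and nuclear imaging, then lower the MOI and silence endogenous IGFBP-5 to expose any partial dependence. After that, a double mutant would test redundancy, and adding purified protein would begin testing the likeliest explanation, an IGF-independent action from outside the cell.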